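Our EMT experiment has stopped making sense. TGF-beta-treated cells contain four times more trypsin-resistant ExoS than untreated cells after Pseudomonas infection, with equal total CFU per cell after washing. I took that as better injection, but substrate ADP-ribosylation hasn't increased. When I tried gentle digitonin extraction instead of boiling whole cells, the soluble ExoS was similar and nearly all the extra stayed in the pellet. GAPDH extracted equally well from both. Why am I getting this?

The extra ExoS is most likely inside bacteria that the treated cells have taken up. Trypsin doesn't reach protein within intact bacteria, and boiling releases it, whereas gentle digitonin leaves it in the pellet. Similar soluble ExoS and unchanged ADP-ribosylation both suggest that injection hasn't increased.

I'd consider these explanations, in order.

1. More bacteria are internalized or sheltered beneath the treated cells, so they survive your trypsin and wash steps. Pseudomonas uptake can differ severalfold at equal total CFU, which pools both populations. On matched slides, including a time before rounding, stain external bacteria, then permeabilize and stain all bacteria in another color. Count both in about 150 cells per condition. If internal bacteria per cell rise about as much as ExoS, report more cell-associated ExoS accompanying greater uptake. As a cross-check, compare CFU after an hour in gentamicin or amikacin at about 200 µg/mL, checking that it kills your strain.

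2. Each bacterium contains more ExoS. This would give more pellet ExoS without more bacterial marker, and an exoS promoter reporter or RT-qPCR would test for increased expression.

3. Injected ExoS is retained on host membranes. It has a membrane localization domain, and GAPDH only controls for cytosol release.

Alongside the staining, re-extract the digitonin pellet with 0.1 to 1% Triton, spin down the bacteria, and blot every fraction for ExoS, bacterial RpoA and a host membrane marker. ExoS that stays with RpoA is probably bacterial, while ExoS released without it suggests host membranes, though internalized bacteria could have secreted it. If that's ambiguous, a popB mutant shows how much signal arises without translocation. Count its uptake too, since injected effectors alter entry.

Before concluding that delivery is equal, check an earlier time point, since substrate modification can saturate.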